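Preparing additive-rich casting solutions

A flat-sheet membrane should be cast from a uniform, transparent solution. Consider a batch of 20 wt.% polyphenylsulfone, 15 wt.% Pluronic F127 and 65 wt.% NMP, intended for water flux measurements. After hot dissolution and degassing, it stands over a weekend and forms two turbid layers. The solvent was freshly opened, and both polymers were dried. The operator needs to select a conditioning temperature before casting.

The appropriate temperature is about −16 °C. Miscibility in this system decreases with heating, and this composition remains two-phase between 20 °C and roughly 200 °C, which rules out warm conditioning. Gently recombine the layers, chill the sealed vessel, and then let it stand until it reaches 20–25 °C. Gelation in the cold is no reason to discard it. Because demixing restarts slowly, the recovered solution is temporarily transparent and should be cast promptly without reheating. Neither chilling time nor working life is established. Begin with one night, and monitor a retained sample for turbidity.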